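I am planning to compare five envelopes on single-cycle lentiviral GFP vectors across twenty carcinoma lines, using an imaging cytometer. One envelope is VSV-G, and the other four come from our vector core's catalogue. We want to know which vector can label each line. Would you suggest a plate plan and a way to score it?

Put all five vectors on every line, without prescreening on VSV-G. With replication-competent eGFP VSV, lines such as SNB-75 resist VSV-G yet are efficiently infected through certain tibrovirus glycoproteins. That pattern is unproven for lentiviral vectors, so use this design as your starting point and check any VSV-G-negative line beside a susceptible reference, with all five vectors and untreated wells. If VSV-G works only on the reference while another envelope works strongly on your line, keep it. Dividing by weak VSV-G signals would inflate scores, so report each vector's percentage of GFP-positive cells directly.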